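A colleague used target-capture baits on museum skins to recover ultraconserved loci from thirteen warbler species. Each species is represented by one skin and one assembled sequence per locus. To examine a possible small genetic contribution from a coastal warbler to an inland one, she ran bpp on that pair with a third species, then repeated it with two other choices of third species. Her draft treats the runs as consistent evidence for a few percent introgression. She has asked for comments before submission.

Capture data arise by enriching chosen fragments and assembling the reads, usually into one consensus per bird. That consensus can mix the two parental copies, and a lone sequence says little about population size. These features, shared with exon and genome alignments, are suspected of making weak introgression verdicts unstable. Changing the laboratory technique does not remove them.

My main concern is that all her runs are triplets. They can agree with one another, and with summary tests, while support disappears upon adding species or returns upon modelling other hybridization. Simulating from her fitted triplet would not uncover this. I request the following before submission.

1. Put all thirteen warblers into a fixed-tree analysis immediately. Split the loci at random into halves to reduce run time and replicate the result, and budget from a pilot.
2. Establish the major exchanges elsewhere. Include ancestral lineages and sister pairs, the latter being invisible to triplet summary tests. Examine both directions, keeping population size unchanged across events through `thetamodel = linked-msci`. An event whose age abuts a divergence should be tried on the adjoining branch and then in both places.
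3. Retain the existing triplets, and meanwhile add sets of about five birds that contain the lineages from those exchanges.
4. Fit these sets and the complete set with the exchanges switched on and off.
5. Under a uniform prior on the introgression probability φ, report B ≈ Prior(φ<ε)/Posterior(φ<ε) for either direction, with ε=0.01 and ε=0.001. Read B>100 as support and B≤0.01 as rejection.
6. Present φ, its interval and B by species set, model and half.

Her claim can stand if support carries through that table, including the thirteen-species fits. Otherwise the abstract should call the event unresolved, since neither scale of analysis is known to be the reliable one. She should then inspect the coastal and inland population-size (θ) intervals and pursue phased data from more skins, inland birds first, although the benefit is unverified. The evidence behind my concern is slim, and these runs will show whether it applies here.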